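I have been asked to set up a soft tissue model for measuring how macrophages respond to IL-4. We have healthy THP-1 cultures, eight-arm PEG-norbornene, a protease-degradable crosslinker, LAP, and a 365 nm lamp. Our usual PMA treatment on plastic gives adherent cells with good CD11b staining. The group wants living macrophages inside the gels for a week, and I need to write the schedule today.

My main decision is when to differentiate. Harvesting finished macrophages would give every gel the same starting population, but they can survive poorly under curing conditions that monocytes tolerate. Radical sensitivity is suspected, although detachment or unsuitable adhesion ligands may contribute. I will therefore encapsulate untreated monocytes and differentiate them in place.

I will suspend 5 million cells/mL in precursor, cast thin 30 µL gels, and cure them at 10 mW/cm² for two minutes. Each gel then gets 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours, apart from a few controls without PMA. Before adding IL-4, I will wash twice and switch to PMA-free medium.

Results are mixed between labs, so I need to check this in our gels. I will count live and dead cells in confocal stacks on days 1, 3, and 7. I will also release cells with collagenase and measure CD11b and CD68 by flow cytometry. They should resemble our plastic-grown macrophages more than the untreated controls.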